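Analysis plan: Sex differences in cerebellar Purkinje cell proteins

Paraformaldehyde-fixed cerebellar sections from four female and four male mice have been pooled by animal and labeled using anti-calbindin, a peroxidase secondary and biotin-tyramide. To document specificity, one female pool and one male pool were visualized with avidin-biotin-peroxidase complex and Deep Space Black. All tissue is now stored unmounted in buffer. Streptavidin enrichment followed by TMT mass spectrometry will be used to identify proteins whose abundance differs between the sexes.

Both visualized pools will be retained, since this stain need not prevent enrichment and excluding them would inflate standard errors by about 15%. Before capture, each of the eight pools will undergo sonication and one hour at 99 °C in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate. Because compatibility rests on sparse evidence, we will assess agreement with unstained pools of the same sex using principal components, unnormalized totals and protein log ratios. Staining will become a covariate, or grounds for removal, only if it produces a consistent departure beyond the variation among unstained animals.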